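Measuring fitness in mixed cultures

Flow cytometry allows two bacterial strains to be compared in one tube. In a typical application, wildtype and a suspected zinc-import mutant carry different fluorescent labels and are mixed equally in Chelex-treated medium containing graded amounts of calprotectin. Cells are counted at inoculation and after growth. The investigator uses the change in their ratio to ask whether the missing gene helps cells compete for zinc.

A quick reading of an unchanged ratio could wrongly dismiss the gene. Calprotectin removes manganese along with zinc, and two manganese-starved competitors can stall together whatever their zinc transporters do.

Conduct the principal competitions in 25 µM manganese, adding no zinc. Keep manganese above the protein's capacity, which in µM equals its concentration in µg/mL divided by 24. An uptake mutant should then lose ground, except in parallel tubes also given zinc. Laboratories report inconsistent outcomes, so verify manganese tolerance in single cultures and use absolute counts to confirm that wildtype multiplies.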